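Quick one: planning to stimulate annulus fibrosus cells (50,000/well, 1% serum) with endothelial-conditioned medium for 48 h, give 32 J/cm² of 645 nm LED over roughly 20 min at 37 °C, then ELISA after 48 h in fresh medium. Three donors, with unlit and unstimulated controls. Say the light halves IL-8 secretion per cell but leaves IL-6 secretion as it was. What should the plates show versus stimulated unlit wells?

Your dose works out to about 27 mW/cm², which is modest for red light. Cell loss could mimic reduced secretion, but 645 nm at that irradiance, with the temperature held at 37 °C and no added photosensitiser, is unlikely to kill these cells. General toxicity would also tend to pull both cytokines down together, so unchanged IL-6 would argue against it.

With comparable cell numbers, the lit wells should show about 50% of the IL-8 and about 100% of the IL-6 found in stimulated unlit wells, compared within each donor. The medium change removes earlier cytokine, so carryover shouldn't blunt that difference. Read the halving from concentrations on the standard curve.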